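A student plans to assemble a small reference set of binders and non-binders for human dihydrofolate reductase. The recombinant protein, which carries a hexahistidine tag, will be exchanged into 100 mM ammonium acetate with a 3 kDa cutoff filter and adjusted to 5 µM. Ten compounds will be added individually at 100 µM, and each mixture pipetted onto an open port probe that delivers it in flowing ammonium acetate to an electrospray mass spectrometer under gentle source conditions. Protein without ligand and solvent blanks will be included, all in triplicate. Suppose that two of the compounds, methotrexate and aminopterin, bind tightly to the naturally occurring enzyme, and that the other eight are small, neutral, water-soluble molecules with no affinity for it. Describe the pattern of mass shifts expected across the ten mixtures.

I start with occupancy. Methotrexate and aminopterin bind this enzyme tightly, so 100 µM ligand should saturate 5 µM protein. The open port probe dilutes the mixture, but tight complexes should largely survive the short transit and a gentle source.

Could the histidine tag create or block binding? To block it, the tag would have to misfold the enzyme or weaken affinity by orders of magnitude, given this excess of ligand. A short, flexible terminal extension is unlikely to do either to a pocket formed within the folded domain. To create a hit, it would have to bind a neutral molecule with a dissociation constant of roughly a few hundred micromolar or better, and retain it through dilution. Hexahistidine binds metal ions well but offers no such pocket, so I expect it simply to add to the baseline mass.

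I also wonder about nonspecific adducts, since free ligand can dry onto protein in an electrospray droplet. That could be noticeable if 100 µM ligand were sprayed directly. Here, the carrier flow typically dilutes the sample by roughly tens of times or more, bringing free ligand to a few micromolar or less. Faint adducts remain possible, but they are unlikely to resemble near-complete conversion to a single complex.

I therefore expect two shifted spectra and eight essentially unshifted ones. Relative to the tagged protein alone, methotrexate should give a dominant 1:1 complex about 454 Da heavier, and aminopterin one about 440 Da heavier, with little free protein remaining. At a charge of 8+, those are shifts of about 56.8 and 55.0 in m/z. The other eight mixtures should match the ligand-free protein apart from possible trace adducts, and the solvent blanks should show no protein peaks.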